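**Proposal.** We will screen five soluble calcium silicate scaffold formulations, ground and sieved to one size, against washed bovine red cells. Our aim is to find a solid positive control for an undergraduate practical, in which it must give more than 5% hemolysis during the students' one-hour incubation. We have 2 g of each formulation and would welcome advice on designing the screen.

**Review.** My first thought was that these materials keep reacting for longer than a routine test lasts, and that slow effects are easily scored as missing. Reactive scaffolds can indeed look equally benign at one hour and cause heavy, unequal lysis by 24 hours. Some of yours may do so.

For that to spoil a decision, however, late lysis must count towards it. You need a material that works within the students' hour. One that acts overnight is as useless to you as one that never acts, so no later reading could change your choice.

Use the ordinary one-hour assay at 37 °C, in triplicate, at the loading the class will use. Include saline and water controls and particle blanks, and choose a formulation that reliably exceeds 5%.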